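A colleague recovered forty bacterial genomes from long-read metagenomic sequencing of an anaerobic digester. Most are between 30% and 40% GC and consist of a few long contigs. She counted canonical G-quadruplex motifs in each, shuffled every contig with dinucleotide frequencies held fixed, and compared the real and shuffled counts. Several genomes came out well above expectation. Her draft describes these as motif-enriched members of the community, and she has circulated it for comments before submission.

Retest every genome against sequence randomized within 1-kb windows, and let that test determine which are called enriched. Motif frequency climbs steeply with guanine content, so a G-rich stretch in an otherwise AT-rich contig yields many chance matches. Mixing a long contig from end to end erases such stretches and sets the expectation too low. Preserving longer words does not in itself restore them. In genomes like these, most of the calls could disappear, including very large ones.

The revision should proceed as follows.

1. Keep the existing per-contig dinucleotide shuffle as the baseline.

2. Divide each contig into non-overlapping 1-kb windows, shuffle each with dinucleotides preserved, and reassemble them in their original order before scanning. Do the same at 200 bp to check sensitivity. The best width is unsettled, and narrow windows can hide a true excess because a motif supplies some of their guanines.

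3. Produce about 1,000 randomizations per null and apply identical counting rules to both strands of all sequences. Use p = (1 + randomizations reaching or exceeding the real count)/(1 + total randomizations). Tabulate raw counts with log2((observed + 0.5)/(null mean + 0.5)), as simple ratios swing wildly when expectations are tiny.

4. Mask the motifs and measure the density of runs of three or more guanines in 200-bp bins out to 1 kb from them. Divide by the genome average. Values that stay clearly above one show that the baseline is inadequate.

5. Find motif sequences that occur more than once in a genome, and check whether the excess remains when each is counted once.

The draft should describe any lost excess as shared with neighboring sequence, which leaves function open. A remaining excess does not demonstrate selection. That would require aligning orthologous regions from close relatives and asking whether guanine runs inside motifs stay intact more often than other guanine runs in those regions. None of these counts shows folding in cells.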